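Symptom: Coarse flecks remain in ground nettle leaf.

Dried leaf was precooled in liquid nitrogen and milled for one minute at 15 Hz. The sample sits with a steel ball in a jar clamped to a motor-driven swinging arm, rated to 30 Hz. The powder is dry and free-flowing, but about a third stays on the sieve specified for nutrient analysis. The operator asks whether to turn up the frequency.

Flecks remain when tissue receives too few sufficiently hard blows. In mills that drive an impactor magnetically, raising the rate can make powder coarser, possibly because the field reverses before the stroke finishes. There, slower rates deserve a trial before longer runs.

This machine moves the whole jar mechanically, so there is no reversing field to cut a stroke short. Apply the usual remedy. Raise the frequency toward 30 Hz within the jar's limits, keep the sample cold, and sieve again. If flecks persist, recool and add another cycle.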